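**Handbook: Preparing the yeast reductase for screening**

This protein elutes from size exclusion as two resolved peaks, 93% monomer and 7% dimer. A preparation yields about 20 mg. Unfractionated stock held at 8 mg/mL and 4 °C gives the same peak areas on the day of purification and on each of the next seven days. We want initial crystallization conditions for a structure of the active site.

Fractionate now and screen the monomer as usual.

1. Run the whole preparation. Holding some back helps when slow association builds up dimer over several cold days, but this ratio stays constant for a week, so waiting would supply nothing extra.
2. Pool the monomer without the valley fractions, to keep the sample uniform.
3. Concentrate it and set the standard screens, since there is ample material. Try the dimer separately as far as it stretches, because abundance does not predict crystallization.
4. Flash-freeze the surplus in small aliquots to preserve it for optimization.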